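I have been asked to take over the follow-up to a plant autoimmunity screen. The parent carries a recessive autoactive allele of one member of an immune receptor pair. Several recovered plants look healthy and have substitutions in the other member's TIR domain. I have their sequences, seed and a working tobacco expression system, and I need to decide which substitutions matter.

Ordinarily I would coexpress each whole receptor with its activators and trust any cell death, but that can make a faulty domain look functional. Trying more effectors may only repeat the mistake.

So I need two versions of every mutant. Once I find a wild-type TIR fragment that dependably kills on its own, I'll introduce the changes and express each fragment alone, reading it around day three beside wild-type and negative controls. The whole receptors will go in with the autoactive partner and, separately, with the normal partner and effector. Early blots will tell me whether everything accumulates.

One reproducible failure with normal protein is enough for me to call impairment, whichever version fails. Only changes that leave both active might be bystanders.

Experience with this comparison is narrow, and fragments could be oversensitive. I'll check disagreements and apparent bystanders by crossing to partner and double knockouts, expecting autoimmune and healthy progeny respectively if the substitution is causal. If no fragment is autoactive, those crosses will have to carry more weight.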